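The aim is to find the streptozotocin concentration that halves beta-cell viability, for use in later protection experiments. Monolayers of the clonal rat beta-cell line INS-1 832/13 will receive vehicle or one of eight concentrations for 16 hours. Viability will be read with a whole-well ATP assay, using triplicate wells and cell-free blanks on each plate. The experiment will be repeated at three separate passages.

Survival must be resolved by cell type in intact islets, where a modest rise in streptozotocin can kill non-beta cells too. These wells contain a single clonal beta-cell line, so there is no second population to confuse the signal, and the standard whole-well analysis applies. We will subtract blanks, average triplicates and express each value as a percentage of same-plate vehicle. A four-parameter logistic curve will be fitted for each passage. We will report the concentration giving 50% of vehicle signal as a geometric mean across passages, with its range.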